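A measurement that gathers several things together exaggerates whichever one it is named for. The "alginate" precipitated by calcium from a mild seaweed extract includes other polysaccharides, so its weight can far exceed that of the alginate present.

The "growth" of a cell weighed in liquid as it enters mitosis can likewise include a gain from swelling, possibly due to incoming ions, on top of biosynthesis. The mechanisms differ, but the accounting error is shared.

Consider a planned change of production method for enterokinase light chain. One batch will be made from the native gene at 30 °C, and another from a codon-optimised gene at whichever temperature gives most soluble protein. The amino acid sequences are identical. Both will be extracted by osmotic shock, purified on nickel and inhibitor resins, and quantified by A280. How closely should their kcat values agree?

"Enzyme concentration" is another such collective figure, too high whenever some of the material underperforms. Impaired molecules add to A280 as foreign polysaccharide adds to the pellet, or swelling to the cell's mass. The batch with more of them will seem to contain a slower catalyst.

Analogy cannot supply the size, but for this enzyme, codon usage and expression temperature often shift apparent kcat three- to fivefold despite inhibitor purification, probably through misfolding. The more abundant batch is often, though not always, the slower. Choose the method by specific activity, and titrate active sites where possible. Before comparing any future mutant with its parent, make both from the same gene background at the same temperature.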